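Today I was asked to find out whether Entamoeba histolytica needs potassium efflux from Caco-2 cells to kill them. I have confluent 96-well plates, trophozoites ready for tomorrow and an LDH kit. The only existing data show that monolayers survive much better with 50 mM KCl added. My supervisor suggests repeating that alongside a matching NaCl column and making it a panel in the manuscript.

Above all, I need a full dilution series for every salt, including the controls. At 50 mM, NaCl alone may stop most killing, and two equally low bars would wrongly suggest that potassium is nothing special.

My additions will be 0, 1.56, 3.125, 6.25, 12.5, 25 and 50 mM of KCl, NaCl and choline chloride. Potassium sulfate gets half those amounts, to check that protection follows potassium whatever the anion. I will write down basal potassium, pipette salts right before trophozoites, and collect supernatants an hour later. Duplicate wells without amoebae will give spontaneous release and flag injurious doses to omit.

After subtracting that release and setting the zero-addition wells to 100%, I will fit B + (100 − B)/(1 + (c/IC50)^h) against added cation c, letting plateau B and slope h vary. The panel should show these curves and each control's IC50 divided by KCl's, with confidence intervals. I will claim selectivity only if those ratios clear one and the potassium salts behave alike.

Attributing it to Caco-2 channels will still require blocker pretreatment with washout, plus evidence that efflux precedes lysis.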